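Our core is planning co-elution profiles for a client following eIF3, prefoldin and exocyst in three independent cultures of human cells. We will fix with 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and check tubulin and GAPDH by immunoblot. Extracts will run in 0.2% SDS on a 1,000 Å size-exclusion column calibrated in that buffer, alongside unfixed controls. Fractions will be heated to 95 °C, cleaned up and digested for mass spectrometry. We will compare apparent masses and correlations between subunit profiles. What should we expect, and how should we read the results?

In the unfixed controls, SDS should separate the complexes into subunits that elute according to their own sizes. Fixation should move a share of each into earlier, overlapping peaks. Both eIF3, at about 800 kDa, and exocyst, at about 750 kDa, are at least four times the mass of their largest subunits, and even swollen with SDS they should be a few tens of nanometers across, within reach of 100 nm pores. Prefoldin is only about 100 kDa and will elute among many unrelated monomers, but its shift from subunits of 14 to 23 kDa should still be visible.

Overfixation is the obvious risk, since 6% formaldehyde is about 2 M and could tie proteins into insoluble networks. However, bridges form much more slowly than the initial adducts, thirty minutes is far short of exhaustive fixation, and holding eight or thirteen subunits together in SDS requires many links. A much gentler treatment could leave mostly fragments. I can't predict recovery exactly, but your tubulin and GAPDH blots should expose gross losses or inadequate linking before you spend instrument time.

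Premature reversal seems unlikely, because the links are fairly stable over an ordinary extraction at 37 °C and break much faster at 95 °C. Residual adducts may cost some peptides, but should have little effect on where a protein's profile peaks. Calibration is the looser part, since crosslinked assemblies cannot unfold as freely as single chains and may carry additional partners.

Go ahead as planned. Read a shared peak as evidence of association in the cell when it lies clear of the void, shifts earlier than the unfixed subunits and recurs in all three cultures. Expect broad peaks, leftover monomers and partial assemblies, particularly for exocyst. Report masses as approximate without deriving stoichiometry from them, and tell the client that a subunit which fails to shift may simply have crosslinked poorly.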